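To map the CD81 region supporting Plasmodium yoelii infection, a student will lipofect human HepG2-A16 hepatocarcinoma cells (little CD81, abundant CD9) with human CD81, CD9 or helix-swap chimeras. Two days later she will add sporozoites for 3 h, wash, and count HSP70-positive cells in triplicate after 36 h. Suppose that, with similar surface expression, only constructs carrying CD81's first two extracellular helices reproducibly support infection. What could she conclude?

The comparison asks which CD81 segments supply an activity that CD9 lacks. HepG2-A16 cells suit that purpose because they have little CD81, and their abundant CD9 does not make them permissive. Similar surface expression argues against failed trafficking as the explanation for inactive chimeras.

A rodent parasite in a human cancer line could conceivably behave unusually. However, every construct faces the same cells and parasites, and rescue by intact human CD81 shows that the other requirements for infection are present. To mislead the mapping, the line would have to change which part of CD81 is needed, rather than merely alter infection efficiency. Nothing suggests this, and P. yoelii also depends on CD81 in mouse hepatocytes. The choice of line limits generalisation without undermining the comparison.

She could conclude that the region containing the first two helices, A and B, of CD81's large extracellular loop carries the determinant that distinguishes it from CD9 in supporting infection. The region is necessary among these constructs, and sufficient within a CD9 scaffold if a chimera carrying only that region works. The result would not establish direct parasite binding, since those helices could instead position a host partner needed for entry.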